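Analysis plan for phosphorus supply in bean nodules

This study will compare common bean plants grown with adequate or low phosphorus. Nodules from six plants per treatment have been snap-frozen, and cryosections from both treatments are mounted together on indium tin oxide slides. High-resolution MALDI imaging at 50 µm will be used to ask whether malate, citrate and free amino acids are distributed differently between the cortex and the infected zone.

Fresh-frozen sectioning is conventional, although it can fail for enzymatically released plant N-glycans, whose carrier proteins may wash off or become inaccessible. That application calls for formalin, paraffin, and drying without a rinse after acidic retrieval. Reports on this are mixed, so any later glycan work will need its own pilot.

Our targets are free metabolites, which need no enzymatic release and would be extracted during fixation and embedding. We will therefore dry the existing cryosections, apply matrix, check one for delocalization, and compare regional intensities using plants as replicates.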